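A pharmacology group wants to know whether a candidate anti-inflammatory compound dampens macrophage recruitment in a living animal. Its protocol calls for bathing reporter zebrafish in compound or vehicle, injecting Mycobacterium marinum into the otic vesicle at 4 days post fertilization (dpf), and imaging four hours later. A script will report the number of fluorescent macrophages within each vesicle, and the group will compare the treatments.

**Question 1. Will the script's output answer the group's question?**

It may not. At 4 dpf, recruited macrophages enter the vesicle less readily than at 3 dpf and build up in the adjacent tissue. Some get in, but the script misses the rest. If vehicle controls already have few cells inside, an effective compound has little room to lower the count and may appear inactive. To keep the script unchanged, the group should inject at 3 dpf.

**Question 2. How should recruitment be measured if dosing requires 4 dpf?**

First, set the field and stack depth to cover the vesicle and ample tissue around it. Second, run a pilot with infected and mock-injected untreated wild types, plotting macrophage density against distance from the wall. Third, define a surrounding band that ends where the curves converge, and lock its width before examining drug effects. Fourth, record interior and band counts for every larva and add them to obtain the main outcome. Fifth, include mock injections under both treatments to allow for resident and wound-attracted cells. Calculate the following for each treatment, then compare the two values:

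Net recruitment = mean infected total − mean mock total.

**Question 3. What should be checked before reporting an effect?**

The age effect rests on qualitative observation, and no band width has been validated. The group should therefore film several larvae from about one to five hours after injection, confirm that cells accumulate within the region, and repeat the analysis with narrower and wider bands.

Calling the effect specific to infection takes more work. They should compare total macrophage numbers and test an unrelated attractant, such as leukotriene B4. They should also amputate tail fins of uninfected treated and control larvae at 3 dpf and count wound macrophages four hours later. These assays can disagree, so the claim should cover only the stimuli tested.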